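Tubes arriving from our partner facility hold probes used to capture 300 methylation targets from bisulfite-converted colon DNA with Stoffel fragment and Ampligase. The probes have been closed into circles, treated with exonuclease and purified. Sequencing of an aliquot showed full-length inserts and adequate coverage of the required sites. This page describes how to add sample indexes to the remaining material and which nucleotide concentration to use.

Higher dNTP concentrations can cost inserts while probes are being filled and ligated on converted DNA. Evidence for that is mixed, so check by titration when developing a capture. These circles are already closed and verified, so index them normally.

1. Use the PCR mix's standard dNTP concentration, typically 200 µM each, because amplification would starve at nanomolar levels.
2. Run the fewest cycles that give enough library, to limit amplification bias.
3. Include a water control to detect contamination.
4. Purify and confirm the expected product size before pooling, because primer dimers waste reads.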